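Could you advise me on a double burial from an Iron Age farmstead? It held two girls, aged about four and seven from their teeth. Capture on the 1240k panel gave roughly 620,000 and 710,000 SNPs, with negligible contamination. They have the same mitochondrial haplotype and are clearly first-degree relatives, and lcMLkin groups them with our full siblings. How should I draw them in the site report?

Most people would take the lcMLkin label and draw two sisters, and here that is right. The label needs confirming when either person could be the other's parent, since an overestimate of k0, the unshared fraction of the genome, can make even a well-covered parent and child look like siblings. For two adult women, I would therefore examine shared segments and mismatch rates along the chromosomes first. Both of your girls died before puberty, however, so neither was a mother. Draw them as full sisters in one generation, with no further test of the relationship type.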